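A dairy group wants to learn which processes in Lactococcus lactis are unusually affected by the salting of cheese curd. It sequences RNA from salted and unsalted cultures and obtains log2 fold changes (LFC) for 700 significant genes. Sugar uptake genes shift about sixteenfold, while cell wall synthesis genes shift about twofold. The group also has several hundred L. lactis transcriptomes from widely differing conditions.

**Why might enrichment on LFC overlook cell wall synthesis?**

Fold changes partly reflect transcriptional plasticity (TP), a gene's variability across conditions. If wall genes hardly ever move, doubling may be exceptional, while sixteenfold may be routine for sugar uptake. Shrinkage handles replicate noise and leaves this difference unmodeled.

**How should the group rank its genes?**

It should remove the trend with TP. Across the normalized, filtered collection, fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7). TP equals the residual plus the average fitted value. Next, fit log10|LFC| against log10(TP) (span 0.5), taking significant increases and decreases separately. Run preranked enrichment on sign(LFC) × (10^e + 10^m), with e the residual and m that direction's mean fitted value. Absolute scores should no longer correlate with TP.

**What would it mean if sugar uptake dropped out and wall synthesis appeared?**

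Sugar uptake may be responding only as much as its plasticity predicts. Wall synthesis would become a candidate needing independent confirmation, since pathway-level evidence for this method is thin. The group should report conventional rankings alongside.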